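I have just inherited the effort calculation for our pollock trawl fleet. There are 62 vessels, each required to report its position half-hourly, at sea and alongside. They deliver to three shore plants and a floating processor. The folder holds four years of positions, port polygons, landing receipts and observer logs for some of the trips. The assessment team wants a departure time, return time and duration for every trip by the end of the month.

Most people would cut the tracks wherever they enter a port polygon. That needs a record inside it, and even with mandatory reporting, around one trip in eight may lack one at an end. A missed call can more than double a duration. Flagging such trips won't deliver every duration, so I need to reconstruct the calls.

1. I'll tabulate gaps by length and location, and remove positions implying over 14 knots. If near-port gaps are negligible, polygons will do.

2. Otherwise each port, including the processor, gets a zone of 10 nautical miles, shrunk wherever vessels fish or pass. Crossings become provisional boundaries.

3. The crucial step is finding hidden stops. I'll calculate spare time = gap − (d1 + d2)/v, with d1 and d2 the distances to port on either side of the gap and v the transit speed. An inbound disappearance, an outbound reappearance and enough spare time to stop mean a split. At exposed ports I'll also use speed to distinguish passing vessels. Thresholds are local, so I'll tune each port on known trips.

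4. I'll match receipts by vessel, dates and fishing area to identify missing ports. If reaching one needs an impossible speed, I'll use the port nearest the last position.

5. I'll extend trips to the dock, adding distance divided by speed for small zones and mean gap-free transit times, by port and direction, for large ones. Skipping this costs roughly an hour and a half per end with a 10-mile zone.

6. I'll drop trips of about four records or fewer, which are usually repeated boundary crossings.

Finally, I'll compare with observer times, allowing about an hour, and plot disagreements, since observers also make mistakes. Long trips with gaps over four hours get inspected. The gain over polygons alone isn't established, so I'll check both against the logs. Trips under about 200 minutes will remain unreliable.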